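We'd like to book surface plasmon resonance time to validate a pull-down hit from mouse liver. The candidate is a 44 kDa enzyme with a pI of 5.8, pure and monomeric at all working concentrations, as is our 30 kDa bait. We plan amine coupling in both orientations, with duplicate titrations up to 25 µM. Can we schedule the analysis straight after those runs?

Moving from lysate to purified protein makes us ask whether the binding surface will still be on show, because proteins that assemble can enclose it. A homodimeric hit can read negative in both orientations when the bait recognises only its monomer, apparently at the subunit contact. Such bookings need time for a pH pulse, a check that the immobilized signal halves, and another bait series.

All of that depends on there being a second subunit. Both your proteins are already single, so there is no subunit interface to open. Book the two orientations with your usual reference surfaces, and schedule the analysis directly afterwards.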